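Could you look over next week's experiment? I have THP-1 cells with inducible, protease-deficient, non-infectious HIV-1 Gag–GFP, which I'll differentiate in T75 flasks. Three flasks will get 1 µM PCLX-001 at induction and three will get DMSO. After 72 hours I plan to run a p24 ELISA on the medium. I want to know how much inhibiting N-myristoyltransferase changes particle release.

Keep the cultures as planned, but book an ultracentrifuge. Under these conditions the drug makes particle release undetectable while supernatant p24 roughly triples. Your ELISA counts antigen whether or not it is in a particle, so it would suggest increased budding. The surplus is probably unassembled Gag, though nobody knows how it gets out.

Here is the harvest I would do:

1. Clear each flask's medium at 3,000 g for 10 minutes.
2. Set up an extra treated sample spiked with 4 ml of vehicle supernatant, to confirm that you can recover particles from treated medium.
3. Spin matched volumes, and the spiked control, through 20% sucrose in an SW 55 Ti rotor at 35,000 rpm for 1 hour at 4°C.
4. Resuspend each pellet in 100 µl and blot 30 µl for Gag, keeping bands in the linear range.

If the DMSO or spiked lane is blank, fix recovery or detection and repeat. Once both show Gag, compare release using the pellet bands, and report any empty treated lane as below detection.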